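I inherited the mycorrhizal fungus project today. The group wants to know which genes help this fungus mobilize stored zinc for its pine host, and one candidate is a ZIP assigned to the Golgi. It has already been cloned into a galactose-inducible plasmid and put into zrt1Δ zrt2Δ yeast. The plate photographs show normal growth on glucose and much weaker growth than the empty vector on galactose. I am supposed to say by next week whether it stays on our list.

The routine move would be to assume a zinc-starved Golgi and supplement the plates, but if growth got worse I couldn't distinguish transport from two unrelated stresses. Even an uptake mutant may be suffering from too much cytosolic zinc when a Golgi ZIP is running.

So my first plates will be galactose with and without 20 µM TPEN, carrying both strains. I need a chelator that penetrates cells, which rules out EDTA. If the vector does badly, I'll cut the dose. The candidate's own spots have to improve, because a failing control could mimic rescue. Mere protein burden shouldn't lift when I remove zinc.

A spare plate gets 3 mM ZnCl₂. Worsening would back up a TPEN rescue, improvement would suggest depletion, and no response to either leaves me undecided. After induction, I'd also expect lower ZRT1 promoter-luciferase and alkaline phosphatase readings than in the vector.

With rescue, the gene stays, marked "consistent with zinc transport into the cytosol." The evidence for this pattern is narrow and TPEN isn't zinc-specific, so zinc add-back and a transport-dead mutant come next.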